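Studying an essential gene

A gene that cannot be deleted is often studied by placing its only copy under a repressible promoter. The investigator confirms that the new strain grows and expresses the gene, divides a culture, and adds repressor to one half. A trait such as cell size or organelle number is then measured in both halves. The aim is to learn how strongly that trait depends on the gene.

The untreated half may already be a partial mutant, because it lacks native regulation and, in a diploid, one allele. Normal growth and transcript levels do not exclude this. Repression reveals only the further loss, which can be the smaller part. How often this happens is uncertain, so test the trait directly.

First, construct an add-back by integrating the gene with its native promoter and terminator, starting with about 1 kb of each flank in yeast. Next, assay the parent, conditional strain and add-back side by side, with and without a repressor dose that lowers the transcript but largely spares growth.

Let W be the wild-type value, U the untreated conditional value and R the repressed value. Then R/W = (U/W) × (R/U), so the total effect is the baseline effect times the repression effect. If repressor alters the parent, first divide R by the parent's treated-to-untreated ratio.

R/U suffices only when the confidence interval for U/W excludes a meaningful departure from 1. A baseline defect that the add-back corrects belongs to the gene. Confirm it in an independent transformant.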